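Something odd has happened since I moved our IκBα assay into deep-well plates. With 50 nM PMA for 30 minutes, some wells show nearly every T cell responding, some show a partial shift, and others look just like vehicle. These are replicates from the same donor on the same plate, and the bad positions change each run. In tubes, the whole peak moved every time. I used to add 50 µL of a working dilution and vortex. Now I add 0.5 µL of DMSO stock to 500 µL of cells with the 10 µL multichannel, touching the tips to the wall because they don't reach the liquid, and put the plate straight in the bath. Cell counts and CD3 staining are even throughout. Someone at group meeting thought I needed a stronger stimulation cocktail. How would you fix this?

My best bet is that the PMA isn't reaching the cells. A 0.5 µL drop on the wall may stay there or wash in only partly, which would give your full, partial and absent responses in changing positions. That volume is also at the limit of a 10 µL multichannel, and without mixing, even a delivered dose spreads unevenly. A stronger cocktail would have the same problems, and 50 nM PMA without ionomycin is enough for IκBα loss in essentially all T cells, as your tubes show.

1. Go back to a working dilution. Make 500 nM PMA in warm medium just before use and add 50 µL to 450 µL of cells, with matched DMSO for vehicle wells.
2. Use tips that reach the liquid, such as extended-length 200 µL tips.
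3. Mix five times with a larger multichannel set to about 250 µL.
4. Prewarm the cells, keep the bath water above the sample level, and stimulate and fix columns in the same order.

To confirm, run one donor with eight wells dosed each way, plus vehicle wells and a vortexed tube. The mixed wells should all match the tube. If they still vary, rehearse with dye to spot poorly seated tips, and check that the fixative mixes in promptly.

If you can't get longer tips, put the 50 µL in the empty wells, spin it down briefly, and start the stimulation by adding the warm cells.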